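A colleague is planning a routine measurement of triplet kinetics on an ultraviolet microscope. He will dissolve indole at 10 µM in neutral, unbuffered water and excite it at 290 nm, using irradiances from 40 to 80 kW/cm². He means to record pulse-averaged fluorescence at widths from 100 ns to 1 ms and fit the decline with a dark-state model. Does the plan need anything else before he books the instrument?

Most people would record the curves in plain water and treat the loss of fluorescence as dark-state buildup, and that is the right approach here.

It falls short for strongly excited free tryptophan near pH 2 with little or no buffer. There, fluorescence rises over pulse widths of 0.5–10 µs and could hide triplet relaxation, so one adds 40 mM HEPES. The favored explanation is conversion of tryptophan's cation into its brighter zwitterion, perhaps helped by a shift among side-chain rotamers. His sample, however, is indole at neutral pH. It has no carboxyl group, amino group or side chain, so neither process is open to it.

He can follow the ordinary procedure.

1. Prepare fresh solution and a water blank, keeping temperature and aeration constant because oxygen quenches triplets.

2. Record logarithmically spaced pulse widths at several irradiances. Leave enough time between pulses for the sample to recover, and repeat a short-pulse reading periodically to track bleaching.

3. Subtract the blank, divide the counts by total illumination time, and normalize to the shortest pulses.

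4. Look over the curve at 80 kW/cm² before fitting. This is sensible with any fluorophore whose behavior in unbuffered water he has not yet characterized.

5. Fit F(w) = 1 − A + A(τ/w)[1 − exp(−w/τ)], where w is pulse width, A is the steady-state dark fraction and τ is the relaxation time. Add another component if the residuals call for one, since photo-oxidation can produce longer-lived radicals.

6. For a well-separated triplet component, calculate the effective filling rate as A/τ and the decay rate as (1 − A)/τ. Confirm the assignment by removing oxygen, which should increase the triplet fraction.

The plan needs no added HEPES or proton-exchange term. He should book the microscope and measure in plain water as proposed.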